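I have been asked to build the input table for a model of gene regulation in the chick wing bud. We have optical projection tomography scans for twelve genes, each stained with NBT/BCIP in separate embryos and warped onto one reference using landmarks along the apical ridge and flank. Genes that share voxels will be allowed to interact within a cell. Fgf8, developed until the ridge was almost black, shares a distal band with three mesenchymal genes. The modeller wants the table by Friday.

That band would become three sets of interactions, so I need to know whether it exists. The warp relies on autofluorescence, and dark precipitate blocks it. In the Fgf8 scans, the ridge is probably missing from the very images used to place the landmarks.

I might have guessed that this would push Fgf8 outward, leaving a gap and making any overlap more convincing. In practice, signal from a hidden ridge lands in the mesenchyme, exactly where my band lies. Combining more embryos will preserve an error that they all share.

I will inspect the unwarped anatomy for holes and see which layer holds the stain. For Friday, I will keep the broad domains, mark those three overlaps as probably artefactual and ask that no interaction rest on them.

Then I will request Fgf8 specimens detected with a peroxidase-linked antibody and fluorescent tyramide, fixed without glutaraldehyde. That should reduce the overlap, but even those maps cannot reliably separate touching layers. These pairs count as coexpressed only if sections or double labelling support them.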